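A full day in collagenase helps dissolve the thin protein sheets that support tissues, chopping their collagen into pieces that routine mass spectrometry searches overlook. Even so, collagen IV ranks among the strongest signals, probably because its end domains escape the enzyme and are easily detected.

RNA biochemists see something comparable with Empigen, a detergent that strips loosely associated proteins from RNA. The exon junction complex, which closes around the strand and is latched there, stays on and can still be used to fish the RNA out.

The mechanisms differ, but both readouts rest on a resistant part. We encourage users to look for one in their own samples.

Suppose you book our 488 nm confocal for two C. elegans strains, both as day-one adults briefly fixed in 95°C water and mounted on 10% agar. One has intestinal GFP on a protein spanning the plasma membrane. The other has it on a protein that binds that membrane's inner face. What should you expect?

The membrane-spanning protein resembles the latched complex, and the surface-bound one its looser companions. Expect both to perish and you give up a good preparation. Trust both and you may report heat damage as biology.

Experience, so far limited and unexplained, is that this fixation nearly abolishes gut autofluorescence at 488 and 561 nm and generally preserves membrane-anchored reporters. Your first strain should look clean. Peripheral membrane reporters dim or scatter, as do soluble, nuclear interior and mitochondrial ones, so bring the second strain alive.

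For the first, pilot a few seconds to a minute of heat, without levamisole. Bring live siblings and untagged controls for comparison at identical settings, and measure lumen shape only in living worms.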